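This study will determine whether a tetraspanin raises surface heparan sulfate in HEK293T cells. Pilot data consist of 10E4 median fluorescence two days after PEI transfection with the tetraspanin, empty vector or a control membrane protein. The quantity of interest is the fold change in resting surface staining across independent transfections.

Comparing plasmids at matched PEI doses is customary, but PEI depletes surface heparan sulfate, so a protein that limits depletion can exceed both controls without raising resting levels. We will therefore deliver every plasmid with both PEI and Lipofectamine and include untreated cells. Lipofectamine will provide the primary test-to-vector ratio, once we verify comparable surface expression and that its empty-vector staining matches untreated cells. An increase with both reagents that exceeds untreated staining will support a resting change. A rise confined to PEI, toward untreated levels, will be reported as PEI-dependent and suggestive of protection.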